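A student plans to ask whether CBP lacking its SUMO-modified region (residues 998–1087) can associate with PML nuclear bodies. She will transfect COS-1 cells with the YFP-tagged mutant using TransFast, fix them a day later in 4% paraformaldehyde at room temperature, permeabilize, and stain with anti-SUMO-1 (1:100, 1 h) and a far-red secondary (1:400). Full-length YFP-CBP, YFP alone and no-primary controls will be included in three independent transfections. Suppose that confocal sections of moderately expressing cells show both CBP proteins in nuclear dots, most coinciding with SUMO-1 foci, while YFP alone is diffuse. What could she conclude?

SUMO-1 is concentrated in PML nuclear bodies, so its bright nuclear foci are a reasonable marker for them. Full-length CBP shows what normal targeting looks like in this system, and the mutant behaves the same way. Diffuse YFP shows that the tag alone does not go to these sites, while the no-primary control checks for nonspecific secondary binding and YFP signal leaking into the far-red channel. Confocal sections make overlap between objects at different depths unlikely, and choosing moderately expressing cells limits overexpression aggregates.

Could fixation or staining have created the dots? Paraformaldehyde crosslinks proteins largely where they sit, and it is applied before detergent or antibodies. It can alter the appearance of some dynamic assemblies, but to explain this result it would have to gather otherwise dispersed CBP specifically onto SUMO-1 foci, in three independent transfections, while leaving YFP diffuse. Nonspecific clumping would not keep landing on those sites. CBP is also seen by its own YFP fluorescence, so antibody clustering is not generating its signal. A preparation artefact is therefore too unlikely to change the interpretation.

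She could conclude that CBP lacking residues 998–1087 still associates with PML nuclear bodies, as marked by SUMO-1, in COS-1 cells. This region, and therefore SUMO modification within it, is not required for that localization.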